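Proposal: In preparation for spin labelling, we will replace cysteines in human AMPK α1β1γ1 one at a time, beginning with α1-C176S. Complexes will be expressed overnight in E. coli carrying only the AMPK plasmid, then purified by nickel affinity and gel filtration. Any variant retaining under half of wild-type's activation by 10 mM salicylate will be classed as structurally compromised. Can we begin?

Review: Your criterion assumes that each replacement affects only the thing you have in mind. Biological functions lean on common parts, so disturbing one often takes out another, and the first is blamed for everything. Depleting Sec22b to block one delivery route in immune cells can also remove a class of endosomes, possibly by misrouting, so that route may look more necessary than it is.

You would read a poor response as showing that Cys176 holds the structure together. Yet there is a specific alternative, albeit thinly documented. Wild-type made this way is about 60% autophosphorylated on β1-Ser108, which stabilises the salicylate pocket. C176S has no detectable pSer108, although it is still activatable and allosterically regulated. You would probably discard a sound construct.

Please revise before starting. Blot untreated wild-type and mutant for pSer108, pThr172 and total α1 and β1, with CaMKK2-treated wild-type as a positive control. Test the mutant with A-769662 plus AMP, which should act synergistically. Apply your cutoff only after treating every complex with CaMKK2 and MgATP until both sites plateau, and confirming comparable occupancy.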